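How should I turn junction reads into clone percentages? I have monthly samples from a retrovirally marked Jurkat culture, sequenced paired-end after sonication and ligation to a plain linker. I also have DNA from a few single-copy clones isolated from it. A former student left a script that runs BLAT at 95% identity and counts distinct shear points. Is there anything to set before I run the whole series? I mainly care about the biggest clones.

Change the alignment filter first. A site's reads all cover the same flank, so one locally divergent stretch can make almost all of them fail. Your biggest clone could vanish without warning.

Use BWA-MEM with no whole-read identity threshold. Keep pairs with at least 60 aligned bases and a perfect first three bases after the vector. Accept repeat-overlapping reads only at high mapping quality, list ambiguous hits separately, and merge sites within about seven bases.

Then run your isolated clones. Each should give one site near 100%. Mix one into polyclonal DNA from 0% to 100% to choose your settings. This matters because the evidence comes from a single line, where most clones were unaffected. If you must keep BLAT, compare 95%, 80% and no cutoff, relaxing its internal threshold too. No setting always wins.

Shear points undercount big clones even after correction, since lengths get reused. Calculate site reads divided by total mapped reads as well, allowing for PCR bias. A much lower shear fraction suggests saturation. Next time, add unique molecular identifiers to the linker.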